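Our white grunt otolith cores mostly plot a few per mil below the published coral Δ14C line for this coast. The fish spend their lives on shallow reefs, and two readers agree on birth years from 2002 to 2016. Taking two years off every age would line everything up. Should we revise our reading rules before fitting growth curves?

Keep your counts for now. Correctly aged fish plot below a coral that reads high, and forcing agreement would make them too young. The coral's location cannot tell you its offset, so measure it.

Analyse 25 to 30 regional age-0 otoliths or dated adult otolith edges covering three decades, and fit Δ14C against mid-formation date. Calculate your cores' summed squared residuals from that line, with ages unchanged and shifted one to three years either way. If unchanged ages fit best, your rules are supported, though a one-year bias may escape detection.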